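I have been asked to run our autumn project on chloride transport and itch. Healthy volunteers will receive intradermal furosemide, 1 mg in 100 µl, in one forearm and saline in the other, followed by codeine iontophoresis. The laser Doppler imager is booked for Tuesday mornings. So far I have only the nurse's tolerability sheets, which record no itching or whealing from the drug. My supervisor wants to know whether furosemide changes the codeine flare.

Those sheets cannot tell me what blood flow did. I should expect around 3 cm² of flare from saline and another 3–4 cm² from this dose, even in skin that feels normal. Simply comparing arms after codeine would count that excess as a changed codeine response.

My first sessions will therefore use the injections alone, ideally with 0.1 mg as well to see whether the excess rises with dose. I will scan about 25 cm² beforehand and each minute for ten minutes. At each site I will count contiguous pixels around the injection exceeding the baseline mean plus two standard deviations, then multiply by pixel area. The expected sizes rest on little evidence and other labs disagree, so this pilot is my check. The spread of its paired differences will also set my sample size.

The main experiment then needs four conditions, so that I can calculate (furosemide with codeine − saline with codeine) − (furosemide alone − saline alone). I will read that cautiously, as overlapping areas may not simply sum.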